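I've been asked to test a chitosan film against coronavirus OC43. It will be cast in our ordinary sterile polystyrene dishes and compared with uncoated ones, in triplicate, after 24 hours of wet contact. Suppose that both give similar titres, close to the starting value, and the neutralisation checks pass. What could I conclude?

A flat result against a single control makes me pause, since a control with its own activity can cancel a real effect. That happens with bare stainless-steel filter, which can take about 4.5 log more OC43 out of a wet inoculum in a day than plastic does, leaving a good coating looking useless.

But that requires a support that removes virus. Mine is the very plastic I would use as an inert reference, and titres near the starting value would leave no large loss to hide behind.

I'll run the standard comparison, subtracting the coated mean log titre from the uncoated one. If the difference is near zero, I'll report no detectable activity against OC43 under these conditions.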